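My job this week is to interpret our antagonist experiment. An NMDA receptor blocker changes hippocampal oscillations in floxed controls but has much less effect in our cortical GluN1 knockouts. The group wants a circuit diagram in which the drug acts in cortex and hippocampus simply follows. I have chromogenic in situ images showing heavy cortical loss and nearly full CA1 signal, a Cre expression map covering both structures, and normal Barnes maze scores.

That diagram assumes the drug still has its target in CA1. With Cre present there, I cannot take this from a nonlinear stain or a maze that the remaining cells might solve. Something like half the neurons could be missing NMDA currents, which could blunt the drug response locally. That proportion is weakly established and may differ in our mice, so I need a cell count first.

I will request CA1 recordings from several knockouts and floxed controls at the age we tested. We will measure spontaneous events near −77 mV with no magnesium, 15 µM glycine and GABA receptors blocked. A neuron counts as positive when slow events outlast 20 µM NBQX and yield to 50 µM D-AP5. It counts as negative when its clear baseline events are all fast and NBQX abolishes them. Controls should be almost uniformly positive.

Then I will calculate the negative fraction and an exact binomial interval, noting animal numbers and allowing for clustering. Unless that rules out substantial loss, my diagram must keep direct hippocampal action as a possibility.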